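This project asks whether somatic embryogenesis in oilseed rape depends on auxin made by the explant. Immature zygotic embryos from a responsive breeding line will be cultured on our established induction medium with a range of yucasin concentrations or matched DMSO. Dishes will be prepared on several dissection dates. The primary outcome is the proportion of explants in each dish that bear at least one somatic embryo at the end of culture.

Yield will be interpreted only after survival is established, because dead explants and living, unresponsive explants both score zero. Healthy DMSO controls cannot distinguish them. In Arabidopsis, placing freshly dissected embryos on yucasin can kill them all, while one day without it allows survival. That observation comes from a single laboratory and may not apply to rape, so a pilot will determine our schedule.

At each dose, the pilot will compare survival after immediate exposure with survival after one day on induction medium alone. If immediate exposure is harmful and the delay prevents the harm, all main cultures will receive that preculture. Solvent controls will be transferred at the same time. Doses that kill under both schedules will be dropped.

For every dish, we will report the numbers plated, alive, growing and bearing embryos. Reduced yield among living, growing explants will count as support for a biosynthesis requirement, subject to checks with L-kynurenine and added IAA. Any zero from bleached tissue, or from tissue of unknown viability, will be classed as inconclusive and repeated.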